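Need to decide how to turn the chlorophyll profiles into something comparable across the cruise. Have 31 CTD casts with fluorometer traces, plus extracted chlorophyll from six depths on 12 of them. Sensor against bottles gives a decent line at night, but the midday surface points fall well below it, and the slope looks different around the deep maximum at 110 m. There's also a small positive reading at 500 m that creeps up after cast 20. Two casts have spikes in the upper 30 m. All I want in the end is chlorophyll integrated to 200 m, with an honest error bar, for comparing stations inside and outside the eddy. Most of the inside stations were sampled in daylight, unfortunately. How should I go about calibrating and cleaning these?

Correct daytime quenching before calibrating, or the eddy will look falsely low.

First subtract each cast's 500 m median to remove the drifting offset. Despike the two casts with a running median, then bin to 1 m. For daylight casts, extend the mixed layer's maximum smoothed fluorescence to the surface, checking against midday bottles.

Calibrate using night and unquenched deep bottles, fitting separate slopes for upper water and the deep maximum, blended between them. Check whether residuals differ inside the eddy or after cast 20, then integrate to 200 m.

For error bars, bootstrap whole casts through calibration and integration, adding the spread between plausible quenching corrections. Compare groups using stations as replicates. Trust the eddy difference if it exceeds that uncertainty and the bottle-only integrals, which avoid quenching, broadly agree.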